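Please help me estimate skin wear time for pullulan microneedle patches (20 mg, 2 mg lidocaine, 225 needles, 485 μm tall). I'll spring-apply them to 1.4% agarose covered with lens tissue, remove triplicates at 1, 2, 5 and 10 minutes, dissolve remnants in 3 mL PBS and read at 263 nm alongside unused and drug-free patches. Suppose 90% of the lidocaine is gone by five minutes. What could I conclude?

Pullulan is very soluble, so it releases lidocaine about as fast as water reaches it. A 1.4% agarose gel is 98.6% water and readily replaces what the patch absorbs. Lens tissue wets through and can wick water to the backing. In skin, needles draw on a much more limited supply of tissue fluid, usually enter only part of their length, and leave the backing on the fairly dry stratum corneum.

That difference matters here because of where the drug sits. Assuming pyramidal needles with bases of 200 to 300 μm, all 225 amount to roughly 1.5 to 3 μL, or about 2 to 5 mg of your 20 mg patch. If lidocaine is evenly distributed, the needles hold only about 10 to 25% of it. Losing 90% then means that most of the backing has also emptied or stayed behind on the wet tissue, which is unlikely to happen in five minutes on skin.

You could conclude that about 1.8 mg leaves the patch within five minutes on a wet gel. That shows rapid release and is useful for comparing formulations. Your unused and drug-free patches establish the starting dose and background absorbance, but cannot correct for the difference in water supply. You could not conclude that five minutes is enough wear time. Expect slower release in skin and a considerably smaller dose at that point, even if the tips dissolve promptly. There is no dependable conversion factor.

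To estimate wear time, use the same applicator on excised pig skin at about 32°C, hydrated from below with its surface blotted dry. Remove patches at around 2, 5, 10, 20, 30 and 60 minutes and inspect the needles. Measure lidocaine in the remnant, a surface wipe and the skin, using HPLC because skin extracts also absorb at 263 nm. Choose the time at which delivery reaches your target or levels off.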